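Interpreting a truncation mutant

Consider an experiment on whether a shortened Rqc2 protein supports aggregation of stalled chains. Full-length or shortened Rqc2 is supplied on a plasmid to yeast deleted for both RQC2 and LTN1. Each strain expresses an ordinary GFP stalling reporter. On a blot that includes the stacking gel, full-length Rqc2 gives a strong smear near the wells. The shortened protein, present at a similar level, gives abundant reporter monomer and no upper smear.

Most readers would conclude that the truncation impairs aggregation, and they would be right. An empty upper lane is misleading when GFP has been stripped of lysines to evade Ltn1, because that carrier accumulates poorly and can gain tails without showing aggregates. The remedy there is lysine-free Protein A ZZ on a ribozyme-cleaved message. Here LTN1 is deleted, so unmodified GFP persists, and the full-length control shows that its aggregates are detectable. Keep the reporter, repeat with independent transformants, and report the loss of detectable aggregation.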